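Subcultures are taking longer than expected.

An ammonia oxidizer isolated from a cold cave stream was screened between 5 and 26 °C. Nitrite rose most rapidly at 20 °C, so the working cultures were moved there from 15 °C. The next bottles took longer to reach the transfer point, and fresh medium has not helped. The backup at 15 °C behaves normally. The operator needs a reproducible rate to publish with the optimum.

Likely cause: The screen may have favored a temperature that the isolate tolerates only briefly. Rates can keep dropping after the second passage, so the present rate may also be temporary.

Remedy: Restart from the backup, with triplicates at 15, 18, 20 and 22 °C in 1 mM ammonium. Complete at least three passages, always transferring 20% at 600–700 µM nitrite. Measure nitrite at inoculation and about twice weekly, following each bottle to its plateau. Calculate rates from the exponential portion of ln(nitrite) versus time.

Eliminate temperatures at which rate or final nitrite falls progressively compared with 15 °C, and continue transferring borderline cases. Publish the fastest stable temperature as the optimum, labeling unsustained activity as transient. Do not model rates that are still moving.

Cold bottles: Give these a year or longer. Verify small increases with uninoculated medium, evaporation checks and cell counts.

Limits: Support for this diagnosis comes from a single strain. If rates at 20 °C hold in the repeat, keep the original optimum and look for another cause.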